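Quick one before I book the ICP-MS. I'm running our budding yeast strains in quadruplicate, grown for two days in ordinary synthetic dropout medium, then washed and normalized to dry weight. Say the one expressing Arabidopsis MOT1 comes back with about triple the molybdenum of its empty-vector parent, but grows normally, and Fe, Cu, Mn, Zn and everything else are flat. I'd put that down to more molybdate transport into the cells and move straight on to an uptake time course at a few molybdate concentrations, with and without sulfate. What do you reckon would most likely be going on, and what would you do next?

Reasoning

Where does the molybdenum start? Ordinary yeast nitrogen base supplies about a micromolar of molybdate, alongside tens of millimolar sulfate. Would that much sulfate shut MOT1 out? I doubt it. MOT1 is related to sulfate transporters, but it is a high-affinity molybdate carrier. A threefold gain is plausible.

Could the extra metal be sitting outside the cells? Some medium may survive the wash, and some molybdate may cling to the wall. But both strains get the same treatment. Uneven carryover should also shift other elements, and those are flat. A dry weight error would move them all together, so I can drop that too.

Once it is inside, could something trap it and mimic faster entry? Budding yeast has no molybdenum cofactor pathway, so extra enzyme demand is not a candidate. What about a disturbed vacuole or general stress? I would expect changes in zinc, manganese or growth. You describe none.

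Could MOT1 be sitting on an internal membrane and storing molybdate there? That is possible for a plant protein in yeast. A two-day endpoint reflects both entry and retention, so it cannot settle this. But your next experiment addresses it. Faster entry should raise the initial rate, while storage alone should mainly raise the plateau.

Could native sulfate permeases be responsible instead? They can carry molybdate, but both strains have them and share the same sulfur supply. The empty vector accounts for that background. Your sulfate comparison will also help separate the two routes.

I think the most likely explanation is the one you gave, increased molybdate transport through MOT1. I am fairly confident of that. I would book the ICP-MS and, given that result, go straight to the uptake time course as planned.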